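When you test how sphingolipid disruption affects α-synuclein in yeast, an effect that spares soluble GFP looks specific. You would also expect GFP to stay harmless with a short membrane anchor. But with 5 µM fumonisin B1, 1 µM myriocin or deletion of ELO3, GFP anchored to the plasma membrane forms cytoplasmic inclusions in roughly 70–90% of cells, while soluble GFP stays diffuse. With either drug, GFP-tagged α-synuclein likewise forms inclusions in about four cells out of five.

Growth suffers too. On fumonisin B1 plates, cells expressing anchored GFP grow much worse than cells expressing soluble GFP. Anchored GFP also impairs the growth of elo3Δ cells.

These effects on GFP depend on the anchor. The likely reason is that disturbed sphingolipid synthesis impairs the trafficking of plasma membrane proteins generally. Whatever the mechanism, run anchored GFP alongside soluble GFP, because it reveals inclusions and growth defects that soluble GFP misses.

1. Add the Ste18 tail (SNSVCCTLM) or the Ras2 tail (GSGGCCIIS) to the C terminus of GFP.
2. Express anchored GFP, soluble GFP and GFP-tagged α-synuclein at similar levels, with and without each perturbation. Include empty vector, since both drugs slow growth on their own.
3. Image after 6 hours of galactose induction and count cells with inclusions.
4. Spot tenfold dilutions on galactose plates and score growth after 3 days at 30°C.

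If this check shows that both anchored GFP and α-synuclein impair growth, the first thing to try is to match their measured abundance and compare their perturbed-to-unperturbed growth ratios. Treat only the defect beyond that of anchored GFP as possibly specific. Whether this isolates a specific effect isn't established, since the two proteins could respond through separate mechanisms.

Anchored GFP behaves this way in budding yeast overexpressing it from high-copy GAL1 plasmids. Whether it does so at low expression, in other elongase mutants, in lifespan or oxidative stress assays, or in mammalian cells isn't established, so include the control there too. The usual expectation still holds in untreated wild-type yeast, where anchored GFP sits at the plasma membrane and cells grow normally. Soluble GFP also remains the right control for GFP expression itself.

Decide separately for localization and growth. If anchored GFP reaches the membrane and is unaffected while α-synuclein responds, specificity is better supported. If anchored GFP responds similarly, do not call that readout specific to α-synuclein.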